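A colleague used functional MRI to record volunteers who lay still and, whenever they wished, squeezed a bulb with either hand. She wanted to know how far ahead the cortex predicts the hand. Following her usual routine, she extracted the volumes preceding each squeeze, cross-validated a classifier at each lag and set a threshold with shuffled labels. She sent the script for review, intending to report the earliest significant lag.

These volumes come from a slowly drifting signal, sampled only where a squeeze followed. Similar patterns that led nowhere were dropped, so accuracy can climb for seconds without any forecasting power. The earliest lag would then reflect how slowly the signal relaxes.

She should take past-only windows at regular times throughout the waits and predict the next hand in held-out runs. Her original curve needs comparison with simulated signals that relax equally slowly, where hand-associated states trigger squeezes only when an independent random gate opens. Shuffling labels cannot supply that comparison.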